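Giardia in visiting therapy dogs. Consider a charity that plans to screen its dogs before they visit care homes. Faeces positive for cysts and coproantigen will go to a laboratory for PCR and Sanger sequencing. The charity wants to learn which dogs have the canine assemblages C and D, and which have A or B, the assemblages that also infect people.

A sequence from faecal DNA identifies an assemblage that is present, but it can leave another undetected. In cats, even matching F sequences at 18S and β-giardin can accompany B at glutamate dehydrogenase (GDH). If, as seems likely, each assay amplifies some assemblages better than others, matching C or D reads could also conceal B.

The yield of each locus differs in dogs, however. Most detected canine B comes from 18S, while GDH nearly always fails and contributes little. Begin with 18S, add both other loci by default, and never discard an 18S B merely because β-giardin does not confirm it. Repeat conflicts with blanks.

To judge negatives, run replicates of each assay on pure B and on B mixed with C or D, at several ratios and dilutions in faecal extract, including blanks. Where B is lost, withhold a verdict and try another assay for consistent losses or more replicates for irregular ones. The laboratory should give the charity the assemblages detected and the loci sequenced, and certify no dog free of A or B.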